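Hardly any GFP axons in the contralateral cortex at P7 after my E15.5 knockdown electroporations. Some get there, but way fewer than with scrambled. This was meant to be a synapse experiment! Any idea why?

Your knockdown probably impairs axon growth, since it starts well before synapses form. Follow the GFP in your existing sections to narrow it down.

- If cell numbers and positions are normal but axons thin out en route, suspect slow growth or stalling. Check P14 for catch-up.
- If there are fewer GFP cells, suspect poor electroporation or death. Normalize axon signal to cell number and stain for cleaved caspase-3 around P0.
- If cells sit below layer 2/3, migration failed, which is a known shRNA off-target effect.

Confirm specificity with a second hairpin and an shRNA-resistant rescue. For your synapse experiment, use a Cre-dependent hairpin with ERT2-Cre-ERT2 and give tamoxifen around P7 to P10, after crossing. Include uninduced littermates to check for leak.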